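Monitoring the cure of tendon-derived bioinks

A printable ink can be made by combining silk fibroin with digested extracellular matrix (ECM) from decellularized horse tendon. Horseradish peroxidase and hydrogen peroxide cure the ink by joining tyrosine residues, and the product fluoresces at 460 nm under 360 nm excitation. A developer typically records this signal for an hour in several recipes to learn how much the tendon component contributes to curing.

ECM background fluorescence can fall during the reaction itself, for roughly ten minutes and more deeply with more peroxide. Starting baselines and peroxide-free blanks both miss this loss. Therefore, give ECM alone, at each concentration, the same enzyme and peroxide doses as the inks. Zero that trace at its minimum, use it from there onward, and report the drop separately. Compare each ink's gain with the silk-only gain plus this ECM gain, remembering that they may not be additive. The evidence comes from meniscus alone, so check your tendon traces. If they never dip, ordinary subtraction suffices.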